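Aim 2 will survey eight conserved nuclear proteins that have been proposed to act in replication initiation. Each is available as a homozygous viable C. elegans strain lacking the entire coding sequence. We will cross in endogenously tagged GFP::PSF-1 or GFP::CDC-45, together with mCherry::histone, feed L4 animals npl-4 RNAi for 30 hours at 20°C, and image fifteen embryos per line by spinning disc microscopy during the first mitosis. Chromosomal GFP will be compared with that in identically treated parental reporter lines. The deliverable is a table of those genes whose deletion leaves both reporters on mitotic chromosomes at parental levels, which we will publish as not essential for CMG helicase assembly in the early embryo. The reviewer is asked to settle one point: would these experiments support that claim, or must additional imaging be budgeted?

Your claim rests on a positive signal, so what matters is whether both reporters could sit on mitotic chromosomes at parental levels without CMG having been assembled. Depleting NPL-4 blocks the CDC-48 dependent removal of CMG, so helicases built during S phase remain on the condensed chromosomes. You are imaging a record of earlier assembly. One subunit might conceivably bind chromatin independently in a mutant, but PSF-1 and CDC-45 are recruited separately and are held stably as parts of the complete helicase. Having both mimic parental retention without it is implausible. Bleed-through from mCherry::histone would have the right shape, but should be negligible with ordinary GFP filters, and diffuse GFP would not outline chromosomes after nuclear envelope breakdown.

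Could the deleted protein still be doing its job? Maternal supply would be a serious objection if the embryos came from heterozygous mothers, but your strains can be maintained as homozygotes. With the whole coding sequence gone, there is no residual fragment either. A paralog might compensate, but the gene would then still be nonessential. Viability itself supports your conclusion, since embryos cannot replicate their DNA without CMG.

Next I wonder about variable RNAi, or a deletion that makes animals resistant to it. Either would allow unloading and reduce the signal. That could keep a dispensable gene out of your table, but would not put an essential one in, and you make no claim about the genes left out.

The strongest case for more imaging is that retained helicase accumulates, so a mutant that assembles CMG slowly might reach parental levels by mitosis. Fifteen embryos could also miss a modest reduction. Those limits would matter if you were claiming normal kinetics or no role in initiation. They do not undermine the claim that assembly occurs without the gene, and S phase movies would not change that verdict.

I am confident that the experiments support "not essential for CMG helicase assembly in the early embryo" for the genes meeting your criterion. No additional imaging needs to be budgeted.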